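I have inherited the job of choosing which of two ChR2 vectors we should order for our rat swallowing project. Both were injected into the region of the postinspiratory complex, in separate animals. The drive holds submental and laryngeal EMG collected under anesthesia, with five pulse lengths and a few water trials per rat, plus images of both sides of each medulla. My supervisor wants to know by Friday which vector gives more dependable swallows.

Ordinarily I would use the submental burst as my swallow marker, but that could reward the worse vector. Thin, unbalanced transfection can still recruit those muscles along with the larynx, only in the wrong sequence.

So I need timing. I will take laryngeal minus submental peak time, making sure it comes out positive for water. Then I will fit burst duration against light duration for each rat, keeping patterns apart.

A vector earns credit only for events with a positive difference, a nearly flat fit and activity continuing past brief pulses. Clear double bursts with a negative difference, contained within the light and stretching with it, get their own atypical column. I shouldn't bury them under laryngeal activation or nonresponse, since disordered output is something we need to know before buying.

Am I sure rats do this? No, and even the evidence in mice is slight. I will code the images, count each side, and see whether reversed responses accompany few cells or unequal sides. If those features coincide, I cannot say which is responsible.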